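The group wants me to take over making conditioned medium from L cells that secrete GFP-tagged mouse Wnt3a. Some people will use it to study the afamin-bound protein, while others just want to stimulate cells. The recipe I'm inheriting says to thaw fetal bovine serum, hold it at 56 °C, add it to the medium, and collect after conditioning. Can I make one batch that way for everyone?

I have two kinds of user, and the 56 °C step matters differently to each.

The people studying afamin-bound Wnt3a need a change. Preheated serum gives less of that complex, leaving the protein mostly in high-molecular-weight assemblies. I'll make their batch with unheated serum. Adding purified human afamin to the cultures, with a dose titration, would also do the job. I should tell them that even unheated serum puts only about a third of the signal in the complex, against about half in assemblies. Total fluorescence would overstate what they are getting, so I'll give them the 7.0 S fraction from a fluorescence sedimentation run.

For the people stimulating cells, I mustn't equate less complex with weaker medium. The large forms signal too, and I won't try to clear them out as junk. Activity with heated serum hasn't been tested, so any switch for these users should rest on reporter activity per amount of Wnt3a.

I'll make two batches this time, send the unheated one to the afamin project, and compare their normalized reporter responses before moving everyone to one recipe.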